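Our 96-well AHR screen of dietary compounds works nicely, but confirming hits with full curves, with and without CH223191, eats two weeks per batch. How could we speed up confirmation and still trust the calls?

I'd replace the paired full curves with one compact confirmation experiment, and save full curves for the compounds you intend to pursue. Test each hit at three concentrations, such as the screening dose and threefold and tenfold below it, with and without 10 µM CH223191, in duplicate. That's twelve wells per compound, or six compounds per plate with 24 wells left for controls. Two runs on separate days should fit into a week.

Pretreat for an hour and, if your signal is strong enough, read at four to six hours, which limits toxicity and compound metabolism. Put vehicle, antagonist alone and a reference agonist near its EC80, with and without antagonist, on every plate. Keep each compound's paired wells on the same plate, and add a compatible viability readout.

Set the rules beforehand. A reasonable start is to confirm compounds that show dose-related induction and at least 50% inhibition of the baseline-subtracted signal at a submaximal dose in both runs, with viability above 80%. Require the reference to be blocked and Z′ to be around 0.5 or better. Check these rules against your existing full curves first, using just the three matching doses, to see how many calls would change without running anything new.

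Treat active but unblocked compounds as unresolved, because CH223191 is ligand-selective and can miss real agonists, including some flavonoids. Retest those at lower doses and with 1 µM GNF351, or in AHR-knockout cells. If your readout is luciferase, check the finalists by CYP1A1 qPCR, since some polyphenols inhibit or stabilise the enzyme.

If growing cells accounts for much of the two weeks, bank assay-ready frozen vials and prepare DMSO dilution plates in advance. Moving to 384 wells is better if you need potency values for every hit, but mainly pays off with automated dispensing.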